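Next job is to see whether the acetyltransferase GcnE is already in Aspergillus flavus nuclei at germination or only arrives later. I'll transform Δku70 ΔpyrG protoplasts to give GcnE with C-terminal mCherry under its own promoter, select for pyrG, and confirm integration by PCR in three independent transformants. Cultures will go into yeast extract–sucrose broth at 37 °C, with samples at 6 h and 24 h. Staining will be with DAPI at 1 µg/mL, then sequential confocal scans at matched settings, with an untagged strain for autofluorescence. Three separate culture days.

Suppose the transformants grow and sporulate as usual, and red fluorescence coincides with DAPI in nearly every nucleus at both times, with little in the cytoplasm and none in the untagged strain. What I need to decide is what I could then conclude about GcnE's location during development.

I'd first ask whether the fusion behaves like normal GcnE, since a C-terminal mCherry could interfere with its folding or its place in the SAGA complex. Losing this acetyltransferase markedly impairs growth and conidiation in Aspergillus, so a badly disabled protein should be obvious. Provided the PCR shows that the fusion is the only copy at the native locus, normal growth and sporulation in three transformants are good evidence that it works. A subtle defect remains possible, but to change my answer it would have to drive a normally cytoplasmic protein into nearly every nucleus while leaving development intact. That seems unlikely, especially for a protein whose job is on chromatin.

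Could the red signal be something else? Cleaved mCherry is small enough to enter nuclei, but it would fill the cytoplasm too, which doesn't match the pattern. Sequential scanning makes DAPI bleed-through unlikely, and the blank untagged strain, stained alike, covers both that and autofluorescence.

Then I'd consider what the early sample represents. Six hours in rich broth at 37 °C should catch swollen conidia and emerging germ tubes, which I can confirm in the same images. Slow mCherry maturation could hide newly made protein, but it couldn't create an early nuclear signal.

I would conclude that GcnE, as reported by an apparently functional fusion under its own promoter, is already predominantly nuclear during germination at 6 h and is also nuclear in 24 h hyphae. It does not first arrive later in growth, and there is no sign of bulk relocation between those stages. I'd limit the claim to those times and this medium, since the images don't cover dormant conidia, conidiophores or sclerotia, or show when the enzyme is active. Only if I wanted to know whether it is nuclear before germination begins would I add ungerminated spores.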